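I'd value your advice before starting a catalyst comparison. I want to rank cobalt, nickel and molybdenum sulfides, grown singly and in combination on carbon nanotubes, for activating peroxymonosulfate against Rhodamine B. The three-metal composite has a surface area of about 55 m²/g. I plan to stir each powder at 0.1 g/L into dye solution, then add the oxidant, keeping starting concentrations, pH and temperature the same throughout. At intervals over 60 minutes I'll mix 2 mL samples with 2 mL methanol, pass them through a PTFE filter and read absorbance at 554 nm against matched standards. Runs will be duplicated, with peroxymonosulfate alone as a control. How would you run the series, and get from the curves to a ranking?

Let's ask what the method assumes. Following dye colour with an alcohol quench suits dissolved radical catalysts and low-adsorption solids, where dye disappears by reaction and sampling stops it. Do our powders qualify?

Nanotubes adsorb dye, but 55 m²/g at 0.1 g/L gives only 5.5 m² per litre. At roughly 1.5 to 2 nm² per molecule, a monolayer holds about 2 to 3 mg/L. That matters for very dilute dye, but is modest at 20 mg/L. We also add methanol before filtering, which should return much of the adsorbed dye to solution. Adsorption is therefore unlikely to reorder clearly different catalysts.

Methanol doesn't destroy peroxymonosulfate, so could bleaching continue? At 50% it overwhelms the radicals, and filtration removes the surface supporting nonradical oxidation. The remaining reaction should be slow if we filter immediately and read promptly. Rereading one early sample will confirm that.

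So we can run the plan. We use about 20 mg/L dye, equilibrate each powder for 30 minutes, and take time zero just before adding oxidant. We sample at 0.5, 1, 2, 3, 5, 10, 20, 30 and 60 minutes, since cobalt materials may finish early, and check pH after adding the acidic oxidant. We fit ln(C₀/C) against time over the initial linear region, subtract the oxidant-only rate constant, and rank by the result, using half-times if curves bend and calling overlapping duplicates ties. That gives a sound ranking of decolourisation activity per gram under these conditions.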